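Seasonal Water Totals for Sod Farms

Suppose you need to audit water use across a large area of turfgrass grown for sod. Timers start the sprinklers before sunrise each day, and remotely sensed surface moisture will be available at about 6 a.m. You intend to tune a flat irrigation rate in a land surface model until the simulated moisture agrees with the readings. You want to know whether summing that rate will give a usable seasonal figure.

A quick sum could charge the farms for water they never applied. For Nebraska cropland simulated in VIC, a flat rate overshoots daily morning irrigation by around half, because it takes extra water to reproduce the dawn wetness left by a pulse. Weekly rises and falls still look right. The size and direction are not established for turf, and labs' findings conflict, so test your own model.

To diagnose the problem, simulate a realistic seasonal depth twice, once at a flat rate and once following the timers. Subtract the flat run's mean moisture at observation times from the timed run's mean, and call the difference D. Repeat the flat run with 50 mm more water, and divide the rise in mean moisture by 50 to get S. With an approximately linear response, D/S is the error in millimetres, and a positive value means an overestimate.

If the error falls within the audit's tolerance, sum the flat rate. If it does not, put the timers' actual hours and days into every model run and estimate the total again.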